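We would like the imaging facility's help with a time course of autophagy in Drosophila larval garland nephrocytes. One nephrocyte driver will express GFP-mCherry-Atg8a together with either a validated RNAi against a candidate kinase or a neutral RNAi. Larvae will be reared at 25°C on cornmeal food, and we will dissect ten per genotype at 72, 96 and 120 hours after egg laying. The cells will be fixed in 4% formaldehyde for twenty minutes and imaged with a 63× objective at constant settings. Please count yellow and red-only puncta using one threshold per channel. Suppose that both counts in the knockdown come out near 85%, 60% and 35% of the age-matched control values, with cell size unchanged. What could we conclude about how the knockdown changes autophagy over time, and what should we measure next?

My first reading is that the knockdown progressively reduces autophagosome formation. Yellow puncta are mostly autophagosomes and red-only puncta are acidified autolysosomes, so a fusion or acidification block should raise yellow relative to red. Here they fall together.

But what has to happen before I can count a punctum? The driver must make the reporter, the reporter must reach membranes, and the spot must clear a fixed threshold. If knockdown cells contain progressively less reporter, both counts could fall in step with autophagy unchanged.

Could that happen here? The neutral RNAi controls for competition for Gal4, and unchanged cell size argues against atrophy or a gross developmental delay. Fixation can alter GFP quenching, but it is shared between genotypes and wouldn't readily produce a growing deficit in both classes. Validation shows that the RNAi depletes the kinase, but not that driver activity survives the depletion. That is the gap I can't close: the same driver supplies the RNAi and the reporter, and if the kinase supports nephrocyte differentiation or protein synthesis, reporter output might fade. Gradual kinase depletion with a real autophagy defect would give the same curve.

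Have I considered removal as well as supply? Autophagy destroys some of the reporter that marks it, so unusually active cells might also run short. That gives me a third explanation, with the opposite meaning to my first.

I can't work out from these counts which applies. There is limited experimental evidence from nephrocytes that raising autophagy can make them dimmer without producing large, scorable puncta, apparently because they degrade the reporter so quickly. Red-only counts and colour ratios are unreliable there too. Not every lab finds this, so I would treat it as a risk to test.

I would not report a progressive fall in autophagy. I would measure whole-cell GFP above background at each age, take one mean per animal and express it relative to the neutral RNAi, provisionally reading a decrease as more autophagy. To check that reading, I would include Tor knockdown, which should dim the cells, and Atg5 knockdown, which should brighten them. Plain GFP under the same driver would show whether the kinase knockdown merely reduces expression. I'm confident the counts cannot establish the direction, and would trust the intensity index only if those controls behave.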